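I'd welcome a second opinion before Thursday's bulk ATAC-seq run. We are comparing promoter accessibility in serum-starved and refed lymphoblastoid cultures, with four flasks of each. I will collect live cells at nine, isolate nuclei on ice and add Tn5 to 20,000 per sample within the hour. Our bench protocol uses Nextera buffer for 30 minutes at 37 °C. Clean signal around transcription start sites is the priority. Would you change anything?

Keep your protocol as it is. A promoter study calls for reconsidering 37 °C when the nuclei have been crosslinked with formaldehyde, because 55 °C then improves transcription start site (TSS) enrichment by around half. Your nuclei go straight from living cells into the reaction, so they are native. For them, 37 °C gives the better enrichment, and the hotter incubation would weaken the signal you want.

1. Process starved and refed flasks side by side, keeping the nuclei cold and checking that they are intact as you count them.
2. Take up 20,000 permeabilised nuclei in 6.6 µL PBS containing 0.04% BSA.
3. Mix in 10 µL 2× Nextera buffer, 2 µL water, 0.2 µL each of 1% digitonin and 10% Tween-20, and 1 µL loaded Tn5.
4. Give all eight tubes 30 minutes at 37 °C.
5. Stop the reaction and purify the DNA as you normally do. There are no crosslinks to reverse, so you can move directly to indexing PCR and library cleanup.
6. Estimate the mitochondrial fraction from a shallow run, and divide the nuclear reads you want by one minus that fraction. A quarter is a fair first guess for native libraries, in which case 30 million nuclear reads would take at least 40 million overall.
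7. Check each library's TSS enrichment by dividing the height of the aggregate TSS profile by the coverage 2 kb out. Review it together with the mitochondrial fraction and the proportion of nuclear reads in peaks. Use a pooled peak set, since peaks called per sample vary with depth.
8. Count fragments at promoters and compare refed with starved cultures, treating each flask as a replicate.

You can go ahead on Thursday without a temperature pilot.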